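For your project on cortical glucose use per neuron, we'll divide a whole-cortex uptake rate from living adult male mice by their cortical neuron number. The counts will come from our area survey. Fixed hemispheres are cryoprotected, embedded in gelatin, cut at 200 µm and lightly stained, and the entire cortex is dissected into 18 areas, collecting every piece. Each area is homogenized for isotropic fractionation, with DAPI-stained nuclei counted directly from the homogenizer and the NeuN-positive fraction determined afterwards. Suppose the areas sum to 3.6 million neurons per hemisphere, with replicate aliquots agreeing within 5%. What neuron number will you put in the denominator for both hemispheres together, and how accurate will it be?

Doubling gives 7.2 million neurons, but I need the number present in the living cortex, because the uptake rate includes every neuron whether or not it survives processing. Agreement within 5% tells me only that the suspensions were well mixed and consistently counted. Anything lost beforehand is missing from every aliquot alike.

Some losses I can dismiss. Every piece is collected, so misplaced borders between areas cancel in the sum. Counting straight from the homogenizer avoids losses in later washes, shrinkage doesn't change a total count, and left-right differences should be small.

The preparation is harder to clear. With nuclei about 10 µm across and cuts every 200 µm, roughly 5% meet the blade. Beyond that, the tissue is cryoprotected, embedded, stained and ground in 18 small portions. Gelatin could trap nuclei, extra grinding could break them, and the treatments could weaken NeuN labeling. These effects would mostly lower the count, and nothing in the survey measures them. They might leave the relative distribution across areas useful while spoiling the absolute total.

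As I remember them, fractionator counts of intact mouse cortex are around 10 to 14 million for both sides. That recollection is approximate, and some such totals include hippocampus, so I can't use it as a correction factor. Still, 7.2 million is lower by much more than cutting alone explains. If the truth were 10 million, I would overstate glucose use per neuron by about 40%.

I therefore won't adopt 7.2 million as the denominator or attach ±5% to it. It is probably an underestimate, possibly by tens of percent, and its accuracy can't be established from these data. I'll take the denominator from intact, unembedded cortices of several matched males, dissected to the boundaries used for the uptake measurement, with uncertainty estimated between animals.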